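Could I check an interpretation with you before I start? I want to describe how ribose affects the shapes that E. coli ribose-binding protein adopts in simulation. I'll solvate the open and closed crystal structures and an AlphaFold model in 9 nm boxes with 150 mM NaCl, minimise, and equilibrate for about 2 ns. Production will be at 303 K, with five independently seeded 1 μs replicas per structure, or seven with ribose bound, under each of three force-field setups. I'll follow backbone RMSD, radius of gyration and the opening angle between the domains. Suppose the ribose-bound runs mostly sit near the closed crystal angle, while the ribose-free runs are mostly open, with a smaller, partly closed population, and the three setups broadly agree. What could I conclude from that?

My first question is whether a microsecond lets the protein forget where it started, since trapped replicas would just hand your input structures back to you. But this is mainly a hinge motion between two fairly rigid domains, and without ligand that typically takes roughly tens to hundreds of nanoseconds, so each run has a reasonable opportunity to move.

Your design also exposes trapping. If it dominated, ribose-free runs started closed would stay at the closed crystal angle, and the distribution would split by starting structure. You describe a mostly open ensemble with a smaller, partly closed population, so those runs have left the fully closed state. Chance trapping would also be unlikely to produce the same contrast with ribose across independent seeds and three force-field setups. Plotting the angle against time for each replica will show this directly.

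The precise populations will converge more slowly than the overall contrast, so I'd give them as approximate, with uncertainty calculated across replicas. The opening angle is your main evidence, and radius of gyration and RMSD to each crystal structure should support it.

You could conclude that, in these simulations, ribose stabilises the closed conformation, while the free protein prefers to be open but also samples partly closed shapes. Ribose shifts the ensemble towards closure, and that finding holds across the three setups you tested.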